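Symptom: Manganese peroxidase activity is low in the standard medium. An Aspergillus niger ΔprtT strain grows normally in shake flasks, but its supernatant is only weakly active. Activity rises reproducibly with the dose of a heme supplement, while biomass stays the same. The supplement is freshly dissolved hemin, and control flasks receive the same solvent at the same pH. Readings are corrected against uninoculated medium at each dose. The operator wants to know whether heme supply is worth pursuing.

Yes, pursue heme supply. A supplement response can mislead when the supplement is hemoglobin, because its benefit may come from protein and can often be matched with soy or skim milk. These flasks received hemin alone, so added protein cannot explain the rise, and the controls account for solvent and assay background.

Extend the dose series until activity levels off, adopt the lowest dose that reaches the plateau, and consider engineering heme synthesis. Responses to hemin differ between laboratories, so confirm the chosen dose in your production medium.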